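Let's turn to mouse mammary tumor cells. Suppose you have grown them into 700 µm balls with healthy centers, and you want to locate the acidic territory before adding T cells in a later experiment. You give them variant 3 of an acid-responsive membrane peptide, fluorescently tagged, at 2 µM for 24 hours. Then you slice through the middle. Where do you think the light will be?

A quick answer, "mostly at the edge," would reverse the likely ranking. This is pH-low insertion peptide, and over a day its retention in acidic tissue can outweigh slow delivery. So expect moderate, nonspecific sticking at the surface, a dip around 50-100 µm deep, and a much brighter center. Plot intensity in 20 µm steps, and do the same for the non-inserting control, K-pHLIP. Your acidic territory lies past the dip, where only the active peptide rises. We're borrowing this expectation from one colorectal line, so let that control test it in mouse cells.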